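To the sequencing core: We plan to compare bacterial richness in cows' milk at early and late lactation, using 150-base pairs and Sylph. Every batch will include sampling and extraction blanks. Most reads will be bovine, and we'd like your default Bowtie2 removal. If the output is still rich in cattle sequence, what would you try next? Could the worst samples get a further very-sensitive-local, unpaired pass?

Contamination is the first worry with milk, but your blanks provide for detecting it. We would be more careful about giving extra cleaning to selected samples. Cleaning can erase faint signals along with background, and if the selection follows the biology, those erasures will follow it too.

Host content can vary with lactation stage, so one stage might receive most of the extra filtering and seem to harbour fewer species. In human nasal metagenomes, that second pass can take away about two-thirds of Sylph's species. It may discard true bacterial reads or suppress host-derived false calls, and we can only suspect a similar effect in milk.

Since the filter could largely set your richness values, we suggest measuring its effect at both stages. We would process every sample both ways against one cattle reference, keep only pairs with both mates retained, and send you each sample's fractional species loss. Compare stages only within one filter, and check that the other gives the same conclusion.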